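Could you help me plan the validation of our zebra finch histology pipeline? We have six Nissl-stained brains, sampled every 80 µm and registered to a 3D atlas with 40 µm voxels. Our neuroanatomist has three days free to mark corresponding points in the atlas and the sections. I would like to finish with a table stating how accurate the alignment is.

Reserve part of her time for a stack whose correct alignment you know. Distances from the birds alone include her own error, which may be several times the pipeline's. Marking twice won't reveal a habit of choosing the wrong section.

1. Have her define about 20 well-spread atlas landmarks.
2. Reslice the atlas every 80 µm at a typical oblique angle, dropping partial end slices.
3. Randomly rotate and shift each slice, starting with limits of 2.5° and 10 pixels. Add warps from your finch registrations, alter the contrast, and save every transform.
4. Register this stack with unchanged settings, including the angle and plane search.
5. Have her mark the unregistered stack and several birds blind, choosing sections herself.
6. With true mapping G, estimated mapping T, landmark a, true stack position s and mark h, compute annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a|. Multiply these 3D voxel distances by 40 µm.

Tabulate all three distributions beside each bird's combined error. Note that the algorithm figure is optimistic, since the stack is untorn and shares the atlas's anatomy.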